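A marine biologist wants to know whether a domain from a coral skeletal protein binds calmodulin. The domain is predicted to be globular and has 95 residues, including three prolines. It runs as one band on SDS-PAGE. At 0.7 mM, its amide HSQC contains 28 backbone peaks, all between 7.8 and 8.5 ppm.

**Does this establish disorder?**

No. There should be 91 peaks (95 − 3 − 1). Aggregation can erase a folded core's signals while sparing flexible regions.

**What should precede any refolding?**

Rerun the spectrum near 20 μM with many more scans, adding CHAPS gradually to about 10 mM at constant pH and temperature. Many new dispersed peaks would indicate a probable fold.

**How should binding be examined?**

Omit the detergent, since it might suppress the interaction. Mix labeled calmodulin with slightly more unlabeled domain, and compare peak heights and positions against a nonbinding control.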